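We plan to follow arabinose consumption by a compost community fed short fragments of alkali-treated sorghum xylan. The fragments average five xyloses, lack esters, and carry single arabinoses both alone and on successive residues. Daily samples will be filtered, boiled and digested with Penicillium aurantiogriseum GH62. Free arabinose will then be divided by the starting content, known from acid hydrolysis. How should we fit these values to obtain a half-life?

Continued microbial feeding during the digest is the natural concern, but filtering and boiling deal with that.

Less obviously, the numerator comes from a selective reagent while the denominator includes every form of the target. Anything that the reagent cannot recognise is then booked as having disappeared. Searches for paired protein-binding sites in DNA suffer a similar blindness: at very close spacing one half can favour different bases, and abundant sites are declared missing.

Here the arabinoses on successive xyloses may remain in the medium without ever registering. They would be counted as eaten from the first sample onwards, and the apparent time to half the starting content would be too short. A persistent clustered fraction could be missed entirely.

An arabinose can resist this GH62 when the adjoining xylose carries arabinose or methylglucuronic acid, and a day at 2 μM does not overcome the block. GH51 can remove it. Because results from other laboratories are inconsistent, test both enzymes on defined isolated and adjacent structures in your medium. Then digest separate aliquots of uninoculated feed with each, and compare their yields with the acid value. If only GH51 approaches full recovery, use it throughout the time course and fit the half-life to those readings.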